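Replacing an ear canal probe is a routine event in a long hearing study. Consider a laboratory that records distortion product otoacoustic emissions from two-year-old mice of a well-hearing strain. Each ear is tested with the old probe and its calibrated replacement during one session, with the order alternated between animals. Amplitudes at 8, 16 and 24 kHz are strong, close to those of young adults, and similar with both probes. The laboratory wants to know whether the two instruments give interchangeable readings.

Use an ordinary paired agreement analysis. At each frequency, subtract the old probe's reading from the new probe's reading, taking one ear per mouse. The mean difference estimates bias. If the differences are roughly normal, the mean plus or minus 1.96 standard deviations gives approximate 95% limits of agreement. Plot each difference against the average of its pair, and accept the replacement if the limits, allowing for their uncertainty, fall within a tolerance chosen beforehand.

Strong emissions in old mice do require caution when they are offered as evidence that outer hair cells have survived. Such ears can lack half or more of those cells toward the apex, and a statement about survival then needs counts at the places concerned.

Here, however, the question concerns two instruments measuring the same ear minutes apart. Whatever cells that ear contains, both probes encounter the same population, and the sound in the canal is itself the quantity of interest. Histology could not alter the decision. The recordings are sufficient to judge agreement over the range tested.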